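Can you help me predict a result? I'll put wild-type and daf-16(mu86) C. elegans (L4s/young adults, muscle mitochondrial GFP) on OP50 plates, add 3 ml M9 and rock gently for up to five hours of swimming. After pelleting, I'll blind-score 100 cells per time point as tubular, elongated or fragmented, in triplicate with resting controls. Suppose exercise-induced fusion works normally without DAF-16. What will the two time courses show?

Swimming assays are built around healthy wild-type adults and rely on animals that keep moving, remain oxygenated and have scorable muscle mitochondria. Young daf-16(mu86) animals broadly share these properties. They could receive a smaller stimulus if they swam less, since rocking does not enforce effort. However, erasing the response would require a substantial deficit, and these mutants move essentially normally at this age. Counting body bends early and late would confirm comparable activity.

DAF-16 also matters during starvation and other stresses, but shallow, rocked buffer over an OP50 lawn supplies both air and some food. Five hours is unlikely to injure mutants selectively, provided that animals are imaged promptly after pelleting.

L4s depart from the adult assumption because some will enter lethargus and moult during the experiment. Together with the rest bouts that occur during prolonged swimming, this could soften the response, but it should not remove it from just one of two stage-matched strains.

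If fusion works normally without DAF-16, the two time courses should therefore look much alike. Both should begin mainly tubular and gain elongated cells over the hours of swimming, largely at the expense of tubular cells, while fragmented cells remain a minority and resting controls change little. Baselines may differ slightly, but the increase over each strain's own resting control should be similar.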